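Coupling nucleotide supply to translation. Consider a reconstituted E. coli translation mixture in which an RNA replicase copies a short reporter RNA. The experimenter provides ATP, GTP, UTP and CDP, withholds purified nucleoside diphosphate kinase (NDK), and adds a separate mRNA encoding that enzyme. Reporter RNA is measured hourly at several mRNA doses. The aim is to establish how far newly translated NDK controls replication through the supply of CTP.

Such an experiment requires a low enzyme background, and withholding purified NDK does not ensure one. Host NDK accompanies other components and can flatten the dose response.

The most useful measure is to exclude trigger factor. Translation does not require this chaperone, whose preparations may retain substantial NDK activity despite rigorous repurification. A product that needs it should receive only a batch shown to be clean.

Other tagged proteins undergo two consecutive affinity purifications, with high salt and nonionic detergent as a starting wash. Ribosomes are pelleted twice from buffer containing 0.33 M KCl and 1% Triton X-100, then freed of wash buffer by dilution and concentration.

Because experience is limited to one laboratory, each stock should be tested. It is incubated at twice its working concentration with 2.5 mM ADP and 1.25 mM CTP in magnesium-containing buffer for two hours at 37°C, and ATP is measured fluorometrically. A control lacking CTP reveals myokinase activity.

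Cleaning tends to reduce protein synthesis. The finished mixture may support NDK-dependent replication while producing too little protein to quantify on a gel.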